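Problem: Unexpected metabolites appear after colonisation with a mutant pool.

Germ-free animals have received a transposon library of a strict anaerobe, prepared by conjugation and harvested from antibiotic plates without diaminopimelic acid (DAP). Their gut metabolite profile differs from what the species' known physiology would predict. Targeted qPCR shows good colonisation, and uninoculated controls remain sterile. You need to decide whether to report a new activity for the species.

The usual approach treats positive qPCR and sterile controls as proof of monocolonisation, but both miss E. coli donor cells that survived selection and entered the pool.

Look for them directly. Incubate the outgrown inoculum in air on plates with and without DAP. Even if nothing grows, run shotgun profiling or E. coli qPCR on stool, including germ-free samples, blanks and a donor spike. Verify positives with culture and donor-specific markers. If donor is present, report both organisms, and claim the activity only after reproducing it with a verified donor-free inoculum.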